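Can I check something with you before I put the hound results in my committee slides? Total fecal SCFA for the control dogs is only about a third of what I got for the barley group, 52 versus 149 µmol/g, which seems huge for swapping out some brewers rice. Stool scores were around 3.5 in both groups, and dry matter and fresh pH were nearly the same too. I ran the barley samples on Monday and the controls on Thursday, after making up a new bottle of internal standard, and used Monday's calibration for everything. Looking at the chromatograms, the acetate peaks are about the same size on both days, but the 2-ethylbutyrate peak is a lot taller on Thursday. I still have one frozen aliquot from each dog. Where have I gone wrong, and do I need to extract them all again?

Thursday's internal standard is almost certainly too concentrated relative to Monday's, and you probably don't need to extract everything again. Results depend on the analyte to internal standard ratio, so about 2.9 times more 2-ethylbutyrate would explain your entire gap. The similar acetate peaks fit that, so leave 52 versus 149 off the slides.

Compare the internal standard peak areas between days, and check your notes for a dilution slip or changed spike volume. Then dilute both bottles identically and inject each in triplicate in one run. If Monday's is gone, make a careful fresh preparation and compare it with Thursday's bottle and Monday's areas.

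If the bottles differ, multiply the control results by the measured new to old ratio. The barley values stand, provided they shared a bottle with Monday's calibrators. Alternatively, make calibrators with Thursday's bottle and requantify the controls. If the bottles match, suspect the volume added. Expect most or all of the diet difference to disappear.

Save the frozen aliquots unless you can't establish the factor. In that case, extract both groups in random order with one bottle, fresh calibrators and a pooled QC sample. That is also the cleanest dataset for publication, since diet and run day are currently confounded. For committee, corrected values labeled as provisional are fine.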